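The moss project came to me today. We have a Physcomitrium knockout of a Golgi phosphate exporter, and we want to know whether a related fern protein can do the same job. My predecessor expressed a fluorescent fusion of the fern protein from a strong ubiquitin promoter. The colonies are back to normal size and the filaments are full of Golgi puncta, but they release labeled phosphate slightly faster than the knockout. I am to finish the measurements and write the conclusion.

My first thought was that the fern protein restores growth without restoring phosphate retention. But what would a perfectly good exporter do at this dose? A little might reach the plasma membrane and let phosphate straight out. That could match the knockout's loss, which apparently comes from secreting phosphate stranded in the Golgi. Neither healthy colonies nor puncta exclude it.

So my main job is to make at least two knockout lines carrying the fusion under the moss gene's own promoter, and to compare their transcript abundance with that of the moss gene in wild type. My conclusion will rest on those lines.

I'll run them together with wild type, the knockout and the ubiquitin line. After roughly two hours in tracer, I'll wash the filaments cold, transfer them to medium with unlabeled phosphate and sample over time. Fractional efflux is the counts in the medium divided by the total in medium and tissue. I'll measure nitrate release too, since generally leaky filaments should lose both.

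At the microscope, I'll stain the cell outlines, hold the settings constant across lines and hunt for weak fluorescence along the edges.

I also want 100 micromolar brefeldin A against a solvent control, checking that the dose works in moss. It should suppress the knockout's excess. Release through protein already at the surface ought to resist it better, although that is untested and the drug has other trafficking effects.

Separately, I'll overexpress the fusion in wild-type moss against an empty vector. A rise there would be a gain of function, as there is nothing to complement. I need this check because transporters differ and the expression threshold is unknown.

If the native-promoter lines release normal amounts, I'll write that the fern protein substitutes. Surface transport in the bright line would remain an inference, even with a visible rim and phosphate-specific loss.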